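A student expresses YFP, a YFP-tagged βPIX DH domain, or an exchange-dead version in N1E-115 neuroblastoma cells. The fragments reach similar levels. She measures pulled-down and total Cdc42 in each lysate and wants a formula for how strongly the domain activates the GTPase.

The dead domain retains its binding site for myosin II, which inhibits endogenous Dbl-family exchange factors. Both fragments may therefore free those enzymes.

Let B be basal activity, D this displacement effect, and C fragment catalysis. Pulled-down over total Cdc42 is roughly B for YFP, B + D for mutant, and B + D + C for wild type. Subtracting the mutant erases D, so divide both by YFP instead. Equal rises suggest D dominates.

Labs disagree on this effect, so check whether less myosin IIB coprecipitates per unit of endogenous βPIX.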